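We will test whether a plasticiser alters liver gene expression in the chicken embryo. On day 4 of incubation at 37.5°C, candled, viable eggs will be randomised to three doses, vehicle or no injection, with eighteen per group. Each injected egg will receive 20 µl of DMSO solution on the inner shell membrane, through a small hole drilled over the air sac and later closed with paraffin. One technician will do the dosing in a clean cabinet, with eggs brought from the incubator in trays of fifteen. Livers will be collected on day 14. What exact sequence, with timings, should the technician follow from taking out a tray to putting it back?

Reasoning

My first thought is cooling, but an egg of about 60 g loses heat over tens of minutes, and early embryos tolerate short spells outside the incubator. Fifteen minutes per tray should do little harm. A clean cabinet and prompt sealing also make infection and drying minor concerns.

The solvent needs a closer look. Twenty microlitres in roughly 50 ml is only 0.04 percent, but that assumes mixing throughout the egg. On day 4 the embryo weighs mere tens of milligrams, comparable to the 22 mg of DMSO. With the blunt end up, the yolk floats and carries the embryo and its vessels close beneath the air sac. DMSO can cross a thin membrane in seconds to minutes, while dilution through the albumen takes far longer. Leaving dosed eggs upright until the tray is finished could therefore expose embryos to concentrated solvent. Vehicle controls would reveal the resulting deaths but wouldn't restore the livers. Turning the egg sideways lets the embryo float away from the deposit. I'm fairly confident of that geometry, though less sure how much mortality it prevents.

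I would use six trays, each with three eggs per group in random order, and have solutions and molten paraffin ready. In the first three minutes, take out a tray, candle, mark the air sacs, wipe the blunt ends with 70 percent ethanol and let them dry. Over the next three, drill the twelve eggs due for injection, leaving the inner membrane intact.

Then finish each egg before starting another, allowing about thirty seconds apiece. Deliver the 20 µl onto the membrane, seal at once, and gently lay the egg horizontally as soon as the wax skins over, aiming for within fifteen seconds of dosing. There should be no upright soaking period. Lay the uninjected eggs down in their turn. Return the tray by about fifteen minutes with every egg still on its side, and continue incubating them horizontally with normal turning.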